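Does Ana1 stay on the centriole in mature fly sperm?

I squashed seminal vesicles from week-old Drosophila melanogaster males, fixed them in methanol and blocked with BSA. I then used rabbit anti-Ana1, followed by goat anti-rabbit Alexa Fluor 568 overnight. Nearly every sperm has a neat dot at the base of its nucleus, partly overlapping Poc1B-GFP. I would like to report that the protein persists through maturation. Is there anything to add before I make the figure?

Restain first, because your secondary could make that dot by itself. Most goat and donkey IgG conjugates bind at or beside the centriole of mature fly sperm with no primary present. That signal partly overlaps real centriole markers, so the GFP cannot settle the matter, and another ordinary secondary will probably do the same.

Replace the goat antibody with an anti-rabbit alpaca VHH nanobody or chicken IgY conjugate. Incubate overnight at 4 °C, wash three times for five minutes in PBS with 0.1% Triton X-100 and three times in PBS, then counterstain DNA and mount.

Few of these alternatives have been tried, so run yours alone on mature sperm, with identical incubation and imaging, and use a dilution that leaves the nuclear base blank. Spermatocytes and early spermatids will not do for this, since they can look clean with an offending secondary.

Your rabbit primary is also IgG and might stick too. Include matched nonimmune rabbit IgG, and confirm any surviving dot with fluorescently tagged Ana1 before reporting persistence.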